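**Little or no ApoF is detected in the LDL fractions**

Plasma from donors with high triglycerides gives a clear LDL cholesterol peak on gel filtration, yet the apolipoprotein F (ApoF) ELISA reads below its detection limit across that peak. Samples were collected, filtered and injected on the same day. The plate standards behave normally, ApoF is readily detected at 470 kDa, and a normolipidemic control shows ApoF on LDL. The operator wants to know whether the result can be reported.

Same-day injection rules out loss from LDL during storage. An empty LDL peak is misleading in plasma kept at −80°C for many months or years, where ApoF has migrated to about 96 kDa and the two peaks need summing. This plasma was never banked, so there is nothing to add back. Hypertriglyceridemic LDL can carry no detectable ApoF, and the ordinary reading is appropriate.

Finish the normal quality checks before signing off.

1. Confirm that the assayed tubes span the whole LDL cholesterol peak and were not diluted more than the control.
2. Total the ApoF recovered from the column and compare it with the amount loaded. Losses should be less than about a tenth.
3. Take the donors' triglyceride values from unfiltered plasma. A 0.45 µm filter can retain as much as half the triglyceride, although it removes no detectable ApoF.

If these checks pass, report LDL-bound ApoF as below the detection limit, and state that limit per mL of plasma. Record the 470 kDa material separately as HDL-associated ApoF.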